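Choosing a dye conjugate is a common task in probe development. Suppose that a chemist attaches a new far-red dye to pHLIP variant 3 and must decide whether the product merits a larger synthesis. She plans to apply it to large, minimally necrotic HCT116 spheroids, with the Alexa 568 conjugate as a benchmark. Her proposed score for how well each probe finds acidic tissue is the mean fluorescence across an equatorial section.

A whole-section mean rewards nonspecific binding along with acid targeting. The benchmark itself labels the outer 50 µm moderately and nonspecifically, dips at 50-100 µm, and labels the core far more brightly. A conjugate that merely stuck to the rim could therefore score well.

Each conjugate needs a matching K-pHLIP control, which does not insert into membranes. Apply each peptide to separate intact spheroids, starting at 2 µM for 24 hours. Wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT, and cut 5 µm equatorial cryosections. Hold gain and exposure constant within each probe and control pair, and plot intensity against depth.

The benchmark pair should show similar rims, with a core labeled only by pHLIP. A different dye could alter this pattern, so the candidate must be judged against its own control. Credit it only for regions that its control leaves unlabeled, and advance it if it labels the viable core on those terms.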